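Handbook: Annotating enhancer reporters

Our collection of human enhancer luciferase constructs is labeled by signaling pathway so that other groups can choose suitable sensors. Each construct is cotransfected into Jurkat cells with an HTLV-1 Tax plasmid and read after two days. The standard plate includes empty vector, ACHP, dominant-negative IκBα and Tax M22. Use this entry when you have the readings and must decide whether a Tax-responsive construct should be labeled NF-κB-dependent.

Dim wells in all three test conditions are not enough for that label. Tax relies on NF-κB activity for its stability in T cells, so each condition can weaken any Tax-responsive enhancer by depleting its activator. Comparing wells at equal Tax protein matters most.

1. Blot for Tax in every condition, using the cultures and time point used for luciferase and staying within the linear range. Findings elsewhere are inconsistent, so establish whether your cells lose Tax. If they don't, score the plate normally.
2. Measure Tax mRNA too. A larger drop in protein points to a post-transcriptional effect, and a cycloheximide chase can test stability. Normal mRNA, an EF-1α promoter or a normal CREB reporter cannot replace the blot, because Tax can be low despite all of them. Good mutant expression in 293T cells is no guarantee either.
3. If Tax is reduced, run a descending series of wild-type plasmid in uninhibited cells. Fill to constant DNA with empty vector so that transfections remain comparable.
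4. Plot fold activation against measured Tax, and read off the expected value for each test sample. Never just divide luminescence by Tax signal, since the response may saturate or have a threshold.
5. Calculate the retained fraction as (observed fold − 1)/(expected fold − 1). A result far below one supports the label. A result around one means that depletion could account for the dimming. Leave the construct unscored if expected activation is close to background, because the ratio is then unreliable.
6. Follow up with a brief ACHP time course. Nascent reporter RNA falling before Tax does is separate evidence for the pathway.

These controls are reasoned rather than formally validated. Until they are complete, enter "activation reduced, possibly through weaker signaling, less Tax, or both."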